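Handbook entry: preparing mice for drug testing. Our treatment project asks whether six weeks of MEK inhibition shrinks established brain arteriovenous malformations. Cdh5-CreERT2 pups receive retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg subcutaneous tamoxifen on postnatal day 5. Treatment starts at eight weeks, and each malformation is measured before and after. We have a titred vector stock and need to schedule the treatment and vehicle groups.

1. Choose the vector dose from the lesion count you want, because treatment requires surviving adults. Expect roughly one lesion per 1.6×10⁷ genome copies (GC).
2. Start at 3×10⁷ GC per pup for about two lesions. Even 1×10⁹ GC, low for gene delivery, gives nearly 60 and shortens survival.
3. Pilot each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, because titres vary and this rule rests on little evidence. Record counts and survival to fourteen weeks.
4. Confirm lesions before assigning treatment, because about one brain in seven will have none.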